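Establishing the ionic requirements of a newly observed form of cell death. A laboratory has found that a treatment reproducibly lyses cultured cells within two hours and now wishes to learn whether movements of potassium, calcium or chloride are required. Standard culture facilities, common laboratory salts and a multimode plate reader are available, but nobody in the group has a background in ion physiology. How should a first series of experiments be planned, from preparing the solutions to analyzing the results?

Start by changing one ion at a time in a simple saline, following lysis with a membrane-impermeant DNA dye. Make the control with 140 mM NaCl, 5 mM KCl, 2 mM CaCl2, 1 mM MgCl2, 10 mM glucose and 10 mM HEPES, adjusted to pH 7.4. Use it at 37 °C without CO2, and first confirm that the treatment still kills in it.

To test potassium efflux, replace NaCl with equimolar KCl to give 25, 70 and 140 mM potassium. For calcium entry, omit CaCl2, with and without 0.5 mM EGTA, and raise magnesium to 3 mM to help attachment. For chloride, replace NaCl with sodium gluconate and raise calcium to about 6 to 8 mM, because gluconate binds it. Always substitute salts, since adding them raises osmolality and can itself protect. Recheck pH, and borrow an osmometer to match solutions within about 10 mOsm/kg.

Seed around 20,000 cells per well in a black, clear-bottomed 96-well plate the day before. Wash twice with test solution, equilibrate for 15 minutes with 0.5 µM SYTOX Green, add the treatment, and read every five minutes for three hours at about 485 nm excitation and 525 nm emission. Give every solution triplicate treated, vehicle and 0.1% Triton X-100 wells, and inspect them afterward for detachment.

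Calculate percent lysis as 100 × (treated minus vehicle)/(Triton minus vehicle) within each solution, distrusting any that alone kills more than about 10%. Repeat on three or four days, then compare two-hour values by ANOVA with day as a block and Dunnett's test. The curves will distinguish delay from prevention.

Confirm any protection independently, because high potassium also depolarizes cells and low chloride drains internal chloride. Useful follow-ups include measuring cellular potassium or following calcium with Fluo-4, looking for changes before lysis. If calcium removal does nothing, try 10 µM BAPTA-AM to test for a contribution from internal stores.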